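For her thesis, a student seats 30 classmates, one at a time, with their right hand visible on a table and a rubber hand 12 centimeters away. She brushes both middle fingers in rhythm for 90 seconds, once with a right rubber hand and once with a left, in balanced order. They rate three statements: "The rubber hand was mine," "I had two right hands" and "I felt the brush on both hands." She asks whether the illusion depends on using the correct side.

**1. What should she predict for each statement?**

Both ownership statements should score lower with the left hand, while the brush statement may score about equally in both conditions. Seeing both hands stroked together can duplicate touch even when the rubber hand feels less like one's own. High brush ratings therefore do not mean that her control failed.

**2. Should her main test use the mean of all three?**

No. The brush item contributes noise and little difference, so including it can turn a detectable effect into a nonsignificant one. She should calculate right-minus-left differences for "The rubber hand was mine," then divide their mean by SD/√30 to obtain t with 29 degrees of freedom. "Two right hands" provides supporting evidence only, because its wording alone could make people reject it for a left hand.

**3. What would justify writing that side affects ownership but spares touch?**

Besides the ownership drop, she needs each person's ownership difference minus their touch difference to average significantly above zero. Touch must also pass an equivalence test with preset bounds. Its apparent indifference to side is tentative, so she has to check it herself.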